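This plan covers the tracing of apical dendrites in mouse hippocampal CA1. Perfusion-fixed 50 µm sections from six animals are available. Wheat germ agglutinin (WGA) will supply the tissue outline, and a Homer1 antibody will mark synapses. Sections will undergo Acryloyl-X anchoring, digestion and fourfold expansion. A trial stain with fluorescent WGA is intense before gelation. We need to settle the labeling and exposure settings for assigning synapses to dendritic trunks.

A quick estimate would divide the trial brightness by 64, allow for antibody-like retention of about 50%, and probably promise far too much signal. Expanded intensity scales as R/E³, with R the retained fraction and E the linear expansion. WGA has few lysines for Acryloyl-X to modify, so its R may be much lower.

We will therefore begin with biotinylated WGA, using these provisional conditions.

1. Permeabilize gently, stain overnight at 10 µg/mL and wash. Complete the Homer1 staining.
2. Apply acrylamide-modified streptavidin overnight at 15 µg/mL, excluding free biotin, and wash. It will join the gel and record the lectin's position.
3. Treat with Acryloyl-X, gel, digest and rinse out the protease.
4. Add biotin-coupled dye at 1 µM overnight, wash and expand.

Evidence for the loss is qualitative and labs disagree, so a pilot will include direct-WGA and no-WGA sections. For the direct label, R is the integrated, background-subtracted signal after expansion divided by that before, in the same anatomical volume at matched settings. Exposures will be chosen on expanded gels, and tracing will cover major dendrites only.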